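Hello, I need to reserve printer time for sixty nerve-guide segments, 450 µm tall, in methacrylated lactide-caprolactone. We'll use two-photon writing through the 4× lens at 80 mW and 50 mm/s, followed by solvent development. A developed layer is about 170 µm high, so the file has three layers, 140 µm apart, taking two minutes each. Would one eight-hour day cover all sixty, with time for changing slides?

Your timetable rests on a layer count, and that count rests on a measurement containing no joints. Something can survive processing by itself and still attach badly to its neighbour, particularly if its outer zone is less solid than its interior.

Here each voxel probably has a firm core and weak ends, and at 140 µm you are relying on the ends. You could finish in six hours and find the segments shrunken, bent or gone after development.

In this system, spacing has to be roughly a fifth of the single-layer estimate. Near 30 µm you would need about ten to fifteen layers, or twenty to thirty hours at your present speed. Keeping three layers and turning up the power adds height without making them sound, and your slow scan allows no wider spacing than 200 mm/s does.

Book a short calibration before the production run. Develop 450 µm blocks with spacings of 10–100 µm at several speeds, and find the widest that reliably preserves shape and height. Then speed up: 150 mm/s at 80 mW is a workable starting point with 30 µm layers and 2 µm hatching. Time one segment at the confirmed settings, and reserve from that figure.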